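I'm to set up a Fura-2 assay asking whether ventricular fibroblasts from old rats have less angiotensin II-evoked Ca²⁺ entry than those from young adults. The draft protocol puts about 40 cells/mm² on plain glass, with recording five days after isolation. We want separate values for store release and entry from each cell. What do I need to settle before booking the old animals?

The seeding needs settling first. Adult mouse cardiac fibroblasts grown this thinly on glass are myofibroblast-like by day 5, release less Ca²⁺ to angiotensin II than dense cultures, and show no measurable entry. Above about 300 cells/mm², they do show entry. Whether rat cells share this behavior isn't established, so I'll check before risking a comparison between two flat traces.

I'll use one young heart for the check.

1. I'll pre-plate the ventricular non-myocytes in medium 199 with 10% fetal calf serum, 0.1 µM insulin and antibiotics, and change the medium at two hours.
2. After 24 hours, I'll trypsinize, wash and resuspend at 1,000 cells/µL.
3. Half the coverslips will follow the draft. The others, identical and dry, will each get a 10 µL drop, then 1–2 hours in a humidified incubator, then 1–2 mL of medium. Density is attached cells divided by πd²/4, so a drop diameter d of 6 mm gives roughly 350 cells/mm² with full attachment. I won't let the drops spread further.
4. At least 24 hours before the day 5 recording, I'll swap serum for 0.01% bovine serum albumin.
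5. I'll load 5 µM Fura-2 AM for 30 minutes at room temperature, record release with 100 nM angiotensin II in Ca²⁺-free solution containing 300 µM EGTA, and return 2 mM Ca²⁺ for entry. On the drop coverslips, I'll stay clear of any thin rim.

If neither set shows entry, I'll look at α-smooth muscle actin (α-SMA), dye loading, the angiotensin II stock and thapsigargin-evoked entry. If both do, I'll choose by the α-SMA phenotype the aging question calls for. If only the crowded set does, or there's no time for the check, I'll seed both ages in drops and count nuclei to make sure I'm comparing them at equal density.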